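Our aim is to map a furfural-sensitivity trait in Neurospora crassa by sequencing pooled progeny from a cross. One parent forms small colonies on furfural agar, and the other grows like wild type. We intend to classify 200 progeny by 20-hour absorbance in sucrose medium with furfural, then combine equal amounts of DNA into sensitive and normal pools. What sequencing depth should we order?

Depth will help only if the pools differ, and you are assigning them with a different test from the one that defines the trait. Whenever a substitute test misses a phenotype, affected individuals get filed among the unaffected, and the contrast between groups shrinks.

Here, progeny carrying the sensitive allele could enter your normal pool. At worst, both pools would contain it equally, and no depth would reveal the locus. Neurospora deletions can be sensitive on furfural agar while matching wild type in microplates. This is unexplained and rests on few examples, so your allele may or may not do the same.

Postpone the order until you have tested parents and progeny in both formats, at 0, 30 and 60 mM, with three independent replicates. Record germination at four and six hours, lag and colony extension separately. Follow the agar for several days, because even wild type may sit still for 40 hours at the highest dose. Express each treated rate relative to its untreated rate. Then build the pools on the measure that reproducibly separates the parents, and call no isolate normal from absorbance alone.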